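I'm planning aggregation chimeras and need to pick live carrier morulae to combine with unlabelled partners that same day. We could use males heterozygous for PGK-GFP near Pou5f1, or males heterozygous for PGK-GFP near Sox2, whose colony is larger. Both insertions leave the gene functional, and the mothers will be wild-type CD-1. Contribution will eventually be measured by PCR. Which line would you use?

Your procedure fixes the age at which you must recognise carriers, while your two options put the marker beside genes that start work at different ages. An added promoter doesn't necessarily free a marker from its surroundings. Its signal can rise when the neighbouring gene's does, although the reason hasn't been demonstrated.

With the larger colony, you would probably face a dish of dark morulae, half of them carriers you couldn't pick out. You might blame the males, and waiting for the signal would take you past the stage at which embryos aggregate readily.

So use the Pou5f1 line. A PGK reporter there becomes visible around the 8-cell stage and can support morula sorting, whereas at Sox2 it appears only in blastocysts. In each case the guide is when the embryo itself strongly transcribes the host, disregarding maternal stores and trace expression.

That is a starting prediction for your particular insertion, so rehearse once. Image individual embryos from eight cells onward beside noncarriers, then genotype them. Pick the earliest time that separates the two cleanly, which may be later than the first glimmer, and arrange for the partners to be ready then. About half should qualify, so collect at least twice as many embryos as you need.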